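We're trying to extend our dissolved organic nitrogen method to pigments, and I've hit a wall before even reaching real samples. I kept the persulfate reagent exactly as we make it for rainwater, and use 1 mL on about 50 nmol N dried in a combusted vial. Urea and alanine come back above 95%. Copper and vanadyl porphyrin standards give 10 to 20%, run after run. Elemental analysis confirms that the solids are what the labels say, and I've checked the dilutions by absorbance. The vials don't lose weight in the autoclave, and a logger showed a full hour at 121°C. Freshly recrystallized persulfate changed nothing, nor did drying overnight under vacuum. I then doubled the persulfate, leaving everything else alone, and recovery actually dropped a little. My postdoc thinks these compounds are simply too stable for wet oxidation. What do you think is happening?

I suspect your rainwater reagent has too little alkali for porphyrins. Each persulfate releases two protons, so doubling it without extra NaOH would make that worse. Urea and alanine dissolve and react early, while a porphyrin film reacts slowly and seems to need a large excess of base. Your postdoc is right that these compounds are tough, but strongly alkaline persulfate alone can convert vanadyl octaethylporphine almost completely. That is less certain for copper complexes, so check each standard.

Measure the pH of finished digests at both persulfate strengths, then work through these:

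- Try 1.35 g potassium persulfate and 2.0 g NaOH per 100 mL (0.05 M and 0.5 M). Do this even if your usual digest ends alkaline, since a small surplus of base may not be enough.
- If recovery is still poor with that reagent, check for poor contact. Rinse the emptied vial with dichloromethane and look for the Soret band. Try 10 to 20 nmol N, dried as a thin film below the reagent line.
- If recovery remains low, break the ring first. Expose the dissolved standards to UV in quartz tubes until bleached, starting with six hours, then dry and digest. Use this step for real samples until you've shown that their yield and δ15N are the same without it.

You can test all three in one autoclave load, with blanks for each. Include copper chlorophyllin of measured nitrogen content if you can, since good recovery from a water-soluble relative while your copper standard stays low would point to solubility as the obstacle.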